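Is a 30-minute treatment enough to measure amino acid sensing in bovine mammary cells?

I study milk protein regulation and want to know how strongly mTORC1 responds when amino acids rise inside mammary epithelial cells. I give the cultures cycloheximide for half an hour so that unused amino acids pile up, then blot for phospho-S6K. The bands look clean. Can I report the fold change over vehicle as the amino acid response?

Best answer: No, because cycloheximide also stops replacement of NPRL2, a subunit of the mTORC1 inhibitor GATOR1. Losing it could strengthen your bands by itself. Overexpressed, tagged human NPRL2 halves in about 15 minutes, though native bovine protein may last longer.

Instead, withdraw amino acids for 50 minutes, then restore normal medium concentrations, including glutamine, for 10 minutes. Hold glucose and dialyzed serum constant. Compare phospho-T389 over total S6K with mock-treated starved cells. If you must block translation, follow NPRL2 from 0 to 30 minutes to see whether it falls as phosphorylation rises.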